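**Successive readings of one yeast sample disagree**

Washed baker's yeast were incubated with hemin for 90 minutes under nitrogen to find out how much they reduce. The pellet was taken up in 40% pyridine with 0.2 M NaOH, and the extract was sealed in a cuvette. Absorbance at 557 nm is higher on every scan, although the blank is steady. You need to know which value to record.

Yeast extracts give fairly stable ferrous signals when the cells meet 10–20% pyridine, even in NaOH, but rising signals at 40%, probably through lysis. Even your first scan may therefore be too high, and there is no established correction.

Repeat with fresh cells, staying anaerobic. Give the pellet just 1–2 minutes in 600 µL of 10% pyridine in 0.2 M NaOH, and centrifuge immediately. Then bring 500 µL of supernatant to 20% with 125 µL PBS and 375 µL of your original reagent. Confirm that four scans within 15 minutes agree.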